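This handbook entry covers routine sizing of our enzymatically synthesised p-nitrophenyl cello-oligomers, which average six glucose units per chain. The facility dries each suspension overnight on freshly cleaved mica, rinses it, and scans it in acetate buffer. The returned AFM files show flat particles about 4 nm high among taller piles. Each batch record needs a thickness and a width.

1. Accept these files for ordinary analysis. Soft, round features with deceptively plausible heights arise when this material sits on graphite, but these samples are on mica, so no new preparation is needed.
2. Level each image against the bare support, because heights need a common baseline.
3. Select isolated sheets whose trace and retrace agree, because overlaps and tip drag distort dimensions.
4. Average several profiles per sheet to reduce noise.
5. Record thickness and width as those of mica-bound, dried and rehydrated particles, because dimensions in suspension may differ.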